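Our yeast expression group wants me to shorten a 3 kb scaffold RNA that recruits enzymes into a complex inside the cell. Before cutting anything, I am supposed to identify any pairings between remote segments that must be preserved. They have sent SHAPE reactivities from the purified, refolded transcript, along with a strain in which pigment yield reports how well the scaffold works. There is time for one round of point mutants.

The costly mistake would be deleting a reactive loop that turns out to be half of an essential helix once the enzymes bind. These data mainly reflect the commonest shape of the naked RNA. A model restrained by them can omit such a helix however many alternatives I sample.

Before trimming, I'll compute two full-length ensembles with no cap on pairing span, one using SHAPE and one using sequence thermodynamics only. My mutant round will cover the most probable long-range helices from each of three separately ranked lists: those common to both ensembles and those exclusive to either one. Exposed strands and competing local stems will not count against anything on the thermodynamics-only list.

For every candidate, I'll disrupt each side and then restore complementarity. If the restored version's pigment yield, as a fraction of the parent's, is clearly above both singles and their product, both segments stay.

This way of choosing has had little validation, and both ensembles may miss pseudoknots. I will therefore assay every shortened scaffold as well.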